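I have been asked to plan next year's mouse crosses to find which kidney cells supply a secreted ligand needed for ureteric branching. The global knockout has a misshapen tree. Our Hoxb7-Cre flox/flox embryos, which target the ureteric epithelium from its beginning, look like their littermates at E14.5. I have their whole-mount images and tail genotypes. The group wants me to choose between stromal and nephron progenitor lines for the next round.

Images like these come from Cre cutting each allele separately, with an efficiency that depends on the driver and the locus. Tail genotypes cannot tell me how far that went in the kidney. Cells that escaped could be feeding ligand to their neighbors, so my shortlist may omit a real source.

First I need to sort ureteric cells during branching and measure the deleted fraction of alleles, p, by qPCR of the floxed exon. Null cells make up between max(0, 2p − 1) and p of the tissue.

I will also budget for an independent ureteric driver, with Cre-only controls. Even a later one can expose a defect that an early one missed, provided I score branches formed after it switches on. Labs differ on how often this happens, so our own measurement has to settle it.

The epithelium stays on my list, even if a stromal deletion gives a phenotype, because both could be needed. Until I show near-complete loss, my summary reads: "No defect was detected in Hoxb7-Cre flox/flox kidneys at E14.5. An epithelial requirement is not excluded."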